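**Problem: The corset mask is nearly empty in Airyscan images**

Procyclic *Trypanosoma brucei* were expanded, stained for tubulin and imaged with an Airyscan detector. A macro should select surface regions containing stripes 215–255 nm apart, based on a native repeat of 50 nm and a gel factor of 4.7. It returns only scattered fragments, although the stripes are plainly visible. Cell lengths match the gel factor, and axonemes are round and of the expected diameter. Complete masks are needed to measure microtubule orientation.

**Likely cause:** The window excludes the real period. Expanded corset microtubules lie about 300 nm apart, an apparent sixfold enlargement, even when the gel, cell length and axonemes all indicate about 4.7-fold. Expansion probably depends on composition, so one structure cannot calibrate another.

**Remedy:** Measure the corset itself. The wide search in step 3 matters most.

1. Select about ten patches close to the coverslip, with microtubules lying in the image plane. Pixels of 50–100 nm and z-steps of 100 nm suffice. An ordinary confocal with a pinhole near 0.4 Airy units also works.
2. Average only the slices containing that microtubule layer.
3. Take each projection's two-dimensional Fourier transform. Search perpendicular to the microtubules over 0.8–2 times the predicted period, here about 190–470 nm.
4. Note the limits of the dominant band in each patch, converting with period = 1/frequency.
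5. Inverse-transform the band alone, which should restore the stripes. Then inverse-transform everything else, which should largely lack them.
6. Centre the macro's window on the measured mean and make it cover the differences between patches. A reasonable start is 300 nm, or 3.3 cycles/µm, with limits near 240–380 nm.
7. Report the measured period divided by 50 nm as the apparent local factor, next to the gel factor. Dividing image distances by 4.7 will not reliably give native dimensions.

**If samples disagree:** Check that preparation was consistent. Live cells flatten when adhered to glass, which could alter spacing, while fixation in solution largely preserves shape. Concentrated sucrose used for index matching shrinks gels by about a tenth.

**Limits:** Support for 300 nm is thin and confined to procyclic cells under one protocol, so remeasure whenever the structure, species or protocol changes. Shrinkage in the electron microscopy reference could inflate the sixfold factor without affecting the period you observe. Unresolved bundles, including the microtubule quartet, cannot be measured this way.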